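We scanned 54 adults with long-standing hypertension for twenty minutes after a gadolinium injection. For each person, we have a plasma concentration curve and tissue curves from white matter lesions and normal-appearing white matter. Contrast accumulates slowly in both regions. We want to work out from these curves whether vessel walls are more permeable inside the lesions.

Tissue contrast is either still in plasma or has crossed a vessel wall. With slow leakage and negligible return,

Ct(t) = vp·Cp(t) + PS·∫Cp dt,

where vp is fractional plasma volume, P is permeability and S is vessel surface per tissue volume. Dividing by the plasma concentration, Cp, gives the Patlak line, with intercept vp and slope PS. Extra surface therefore steepens the slope just as leakier walls do.

Can vp replace S? For cylinders of radius r and length density L, S = 2πrL, whereas vp is proportional to r²L. Halving L and widening r by half removes a quarter of the surface yet raises vp by an eighth. Lesions can have such fewer, wider vessels, so adjusting for vp can hide increased permeability.

Consequently, exclude cerebrospinal fluid and fit `mmrm(PS ~ region + vp + us(region | id), data = d)` with and without vp. Report regional vp, its effect and both contrasts with confidence intervals. A surviving increase suggests leakier walls, while a vanishing one cannot exclude them. Labs disagree on whether lesion vp rises or falls, so check yours.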